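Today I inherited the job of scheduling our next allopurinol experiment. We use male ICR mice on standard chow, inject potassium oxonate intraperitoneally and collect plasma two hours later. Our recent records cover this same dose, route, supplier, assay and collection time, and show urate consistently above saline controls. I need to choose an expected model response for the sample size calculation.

I should use our recorded mean and variance and calculate as usual. Injection figures mislead when carried over to gavage: ICR mice given 1.5 g/kg twice daily for up to three days can show near-saline urate at four hours, and only about 120 µM with inosine. Yet a week of oral inhibitor alone can raise it in Kunming mice, with renal injury. Such mixed results across labs would call for a pilot if we switched. We are still injecting under identical conditions, so our numbers apply, and routine saline controls will check them.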